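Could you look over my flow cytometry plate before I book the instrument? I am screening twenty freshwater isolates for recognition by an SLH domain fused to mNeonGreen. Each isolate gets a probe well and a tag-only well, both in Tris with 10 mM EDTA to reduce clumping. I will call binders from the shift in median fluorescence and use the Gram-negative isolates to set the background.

Add EDTA-free wells for all twenty isolates, and make your native binding calls from those. A cytometer reads whatever surface survives preparation. Because EDTA can remove lipopolysaccharide and break up S-layers, it can push a real binder down to baseline.

Feed both buffer conditions from the same culture. Within each, run probe, tag alone and a binding-site mutant that you have verified no longer labels the native host. Set background from each isolate's own controls. Your Gram-negatives are test samples, since they may bind despite lacking the conventional ligand.

For each buffer, subtract the tag-only median from the probe median. Exclude aggregates as far as possible, and confirm by microscopy that the fluorescence sits on whole cells.

A specific shift confined to untreated wells counts as binding that is sensitive to EDTA. A larger shift with EDTA suggests previously masked or occupied sites. Call an isolate undetected only when neither condition shifts.

This precaution rests on limited, qualitative microscopy, so your plate will have to establish the size of any effect.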